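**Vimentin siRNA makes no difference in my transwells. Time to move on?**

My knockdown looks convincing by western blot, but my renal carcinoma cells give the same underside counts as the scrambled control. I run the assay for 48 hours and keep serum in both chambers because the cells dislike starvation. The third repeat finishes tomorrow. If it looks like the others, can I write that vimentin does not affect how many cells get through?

**Best answer:** Look underneath the inserts tomorrow. Under your conditions, cells may get through and then detach, and vimentin loss can increase that number while membrane counts stay level.

Lift the inserts gently. Spin down the bottom medium and count live cells, then fix and count the floor. Scale fields up to each surface's full area, since a 24-well floor is roughly six times a 6.5 mm membrane. Compare underside plus floor plus floating cells, checking growth and viability alongside. If you discarded the earlier wells, those repeats tell you only about cells retained on the membrane.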